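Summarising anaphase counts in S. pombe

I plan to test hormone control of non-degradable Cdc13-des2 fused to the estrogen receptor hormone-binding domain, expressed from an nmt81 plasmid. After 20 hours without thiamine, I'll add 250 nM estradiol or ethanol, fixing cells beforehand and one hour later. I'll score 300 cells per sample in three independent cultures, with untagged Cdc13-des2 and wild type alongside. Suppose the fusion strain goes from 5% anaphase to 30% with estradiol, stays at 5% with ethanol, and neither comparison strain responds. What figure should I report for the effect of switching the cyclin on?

The ethanol sample is the right baseline because it shares the plasmid, the induction, the solvent and the extra hour of growth. The unresponsive comparison strains argue against estradiol affecting mitosis on its own.

Variable plasmid copy number could leave some cells with too little fusion protein to arrest. However, both treatments come from the same cultures, so this could limit the response but could not create it. The size is also sensible: a cycle in minimal medium takes roughly three hours, so only about a third of the cells can reach anaphase and be held there within one hour.

With 900 cells per treatment, counting error on the difference is roughly 2 percentage points, far below the effect. Subtract ethanol from estradiol within each culture, and give the mean and standard deviation of those three differences.

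Report an increase of 25 percentage points in anaphase cells after one hour of estradiol, from 5% to 30%, or sixfold over the ethanol control.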